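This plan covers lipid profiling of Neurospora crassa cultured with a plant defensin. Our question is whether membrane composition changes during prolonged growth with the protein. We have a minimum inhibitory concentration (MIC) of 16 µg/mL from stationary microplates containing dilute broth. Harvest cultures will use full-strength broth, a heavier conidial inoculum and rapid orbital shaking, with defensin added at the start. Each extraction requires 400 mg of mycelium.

The natural first attempt is to dose at a twentieth of the MIC and prepare spare flasks. All of them could stay empty. Antifungal proteins present from inoculation can prevent growth in strongly shaken culture at around a sixtieth of the plate MIC, and about half that dose can leave a twentieth of normal biomass. Extra nutrients and conidia are no guarantee of protection. Whether our defensin behaves this way is unknown, since the evidence comes from a single protein and fungus.

We will therefore first weigh harvests grown exactly as the extraction cultures will be, using no defensin and seven twofold doses from 1 to about 0.016 µg/mL. If none permits partial growth, we will extend the range in the direction needed. At a dose that inhibits consistently and leaves usable material, 400 mg divided by milligrams per flask, rounded up, gives the flasks per extraction.

Lipid results will be reported alongside relative biomass, since stunted cultures may be developmentally delayed. Any question about immediate lipid changes will be addressed separately by briefly dosing established mycelium.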